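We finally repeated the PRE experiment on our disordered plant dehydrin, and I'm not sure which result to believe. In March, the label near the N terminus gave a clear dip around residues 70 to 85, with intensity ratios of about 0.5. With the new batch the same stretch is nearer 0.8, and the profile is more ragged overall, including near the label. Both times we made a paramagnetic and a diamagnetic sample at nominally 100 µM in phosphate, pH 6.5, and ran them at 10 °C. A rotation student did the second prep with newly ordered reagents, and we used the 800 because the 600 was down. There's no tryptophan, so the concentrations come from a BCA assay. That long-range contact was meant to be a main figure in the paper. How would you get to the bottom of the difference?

My best bet is that the new sample has less active spin label. Look first at residues beside the attachment site, which should be almost completely bleached. Moving a ratio from 0.5 to 0.8 would take only about 40% active label, leaving those neighbours near 0.6.

- If they survive, check intact mass for the 184 Da MTSL adduct, and confirm that the right reagent was ordered. Leftover DTT or TCEP strips the label, while stray ascorbate silences it. Mass won't reliably reveal the latter, so use EPR if available.
- If they vanish, suspect mismatched concentrations, especially if distant residues plateau away from 1. Reductants interfere with BCA, so rescale using 1D methyl integrals. March's sample may also have been more concentrated, adding intermolecular PREs.
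- If both checks pass, compare noise, pH, calibrated temperature and recycle delays. The field change alone is unlikely to explain this.

I'd then make one fresh batch. Desalt thoroughly, immediately add tenfold fresh MTSL, incubate overnight and remove the excess. Record with a 2 to 3 second recycle delay before and after complete reduction with five equivalents of pH-matched ascorbate in the same tube, which removes BCA from the ratio.

Before making it a main figure, also mix 15N untagged protein with spin-labelled 14N protein. Believe the contact if the dip returns in the fresh batch and is absent from that control.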